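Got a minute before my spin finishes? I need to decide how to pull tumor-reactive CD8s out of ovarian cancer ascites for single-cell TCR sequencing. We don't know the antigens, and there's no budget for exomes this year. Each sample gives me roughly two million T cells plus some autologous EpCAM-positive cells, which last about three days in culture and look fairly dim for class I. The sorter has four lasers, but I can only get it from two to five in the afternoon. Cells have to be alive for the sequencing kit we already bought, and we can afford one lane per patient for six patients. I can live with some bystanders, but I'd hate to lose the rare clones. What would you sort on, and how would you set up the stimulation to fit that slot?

I'd sort live CD8s on CD137 after an overnight autologous coculture, and also collect the CD137-negative cells that coexpress CD39 and PD-1. CD137 needs no antigen knowledge or fixation, and the second gate catches exhausted clones that respond poorly to dim targets.

On the day the sample arrives, separate the tumor cells and give them IFNγ at about 200 U/mL for 24 hours to raise class I. Rest the T cells without IL-2 to lower background. The next day, wash the tumor well, check class I, and start the coculture at 6 pm, with about 100,000 T cells per round-bottom well at 1:1, or up to 5:1 if tumor is scarce. Leave out brefeldin and monensin. Harvest at noon, stain cold, and sort at two. That gives you 18 hours of stimulation within the tumor's lifespan.

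Stain for viability, CD3, CD8, CD137, CD39 and PD-1, with EpCAM, CD14 and CD19 in a dump channel. Spare about 50,000 cells each for unstimulated and anti-CD3 controls, and set a generous CD137 gate. Keep cells that were already positive without stimulation, since they may have met tumor in the patient.

Use a 100 µm nozzle and collect into a small volume of cold medium with serum in low-bind tubes. Load all the CD137-positive cells, then fill the lane with the CD39/PD-1 fraction, aiming for about 10,000 recovered cells if your kit allows. Finish sorting by four and load promptly. Hashtag the fractions if your kit and budget permit, sorting them from separately tagged aliquots, but avoid extra washes after the sort, where small samples disappear.

If the tumor dies or class I stays dim, sort directly on CD137 or CD39/PD-1 and accept more bystanders. I'd avoid expansion, which can let bystanders outgrow rare clones. Freeze any spare tumor on day one, because you'll want it for validating the receptors.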